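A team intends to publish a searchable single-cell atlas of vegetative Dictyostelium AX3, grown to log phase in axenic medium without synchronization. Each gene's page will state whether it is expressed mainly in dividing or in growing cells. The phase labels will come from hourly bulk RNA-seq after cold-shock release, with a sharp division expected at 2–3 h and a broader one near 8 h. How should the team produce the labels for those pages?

Question 1. Why might labels based on the sharp division mislead readers?

Answer. Growth genes could be listed as mitotic, because growth-cluster markers are enriched for genes peaking around 3 h. Cytokinesis markers instead match 5–7 h, before the second division.

Question 2. How should the labels be checked?

Answer. Plot the markers across every hour beside division counts. Because expression only implies phase, also compare with cells staged by PCNA reporter and time since division.

Question 3. Which references should the team start with?

Answer. Although other windows might serve equally well, it should take 5–7 h for late G2/M/S and 3 h for growth.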